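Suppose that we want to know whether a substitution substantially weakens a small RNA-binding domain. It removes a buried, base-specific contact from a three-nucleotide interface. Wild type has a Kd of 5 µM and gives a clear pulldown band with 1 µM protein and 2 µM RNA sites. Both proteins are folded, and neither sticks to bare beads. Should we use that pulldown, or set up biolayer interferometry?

Background binding, the customary concern, is answered by the clean bare beads.

A single-dose comparison can mislead when the response has no room to rise. Thus a maximal stimulus can hide kinase inhibition in vascular muscle, probably because little kinase is needed. Similarly, a long, tight-binding RNA channel may lose one backbone contact yet keep its band, although reports conflict and such proteins need checking.

That masking probably requires many remaining contacts and reagents well above Kd. This domain has neither. Only about a quarter of wild type is bound, and a tenfold affinity loss would cut that to about 4%. A substantial defect will therefore show. Use the existing pulldown, and compare the bands after normalising to input.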